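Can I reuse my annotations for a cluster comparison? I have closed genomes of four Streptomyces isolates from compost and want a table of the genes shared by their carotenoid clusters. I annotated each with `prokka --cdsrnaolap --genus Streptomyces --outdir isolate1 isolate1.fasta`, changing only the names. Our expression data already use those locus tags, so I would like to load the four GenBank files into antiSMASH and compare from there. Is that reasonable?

**Best answer:** Yes, use the files you have.

The time to hesitate is when Prokka has been run with its defaults. It then throws out coding sequences that overlap a predicted RNA, even a questionable tRNA on the other strand. antiSMASH accepts the shortened gene list, and a conserved enzyme can appear to be missing. With files like that, you would go back to the nucleotide FASTA and let antiSMASH call the genes.

Your command includes `--cdsrnaolap`, which permits those overlaps, and you used it on all four genomes. That filter has therefore removed nothing, and it gives you no reason to call the genes again.

Run this on each GenBank file:

`antismash --taxon bacteria --genefinding-tool none --cb-knownclusters --output-dir clusters1 isolate1.gbk`

Find the carotenoid region in each result, match genes by protein similarity and order, and fill in the table under your existing locus tags. As in any comparison, confirm an empty cell with tblastn before calling the gene absent. The table will then join directly to your expression data.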